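## Two tolerated tags can stop growth together

In at least one prototrophic Saccharomyces cerevisiae background, cells with C-terminal epitope tags on both Arg2 and Arg5,6 need added arginine to grow on minimal plates. Tagging either of these arginine synthesis proteins alone causes no visible growth change. The tags are integrated at the native genes, each with a resistance cassette at the 3' end.

It is tempting to validate each tag separately and assume the combination works. That can leave you studying an arginine auxotroph as though it were wild type, because rich medium hides the defect.

## The failing pair changes with genotype

With the mitochondrial S-adenosylmethionine transporter gene SAM5 deleted, cells tagged on Arg2 and Arg5,6 grow without added arginine. However, C-terminal tags on both Arg7 and Arg5,6 make this mutant require arginine, although each tag alone is tolerated. A pair that passes in one genotype is therefore not cleared for another.

Whether other tags, backgrounds or enzyme assemblies behave this way is unproven, so check those combinations too.

## The cause is unproven

The tags may together disrupt an enzyme assembly. Alternatively, each tag or cassette may reduce its enzyme's amount, processing or activity, so that two partial losses leave too little arginine. Do not read the auxotrophy as proof of lost binding.

## Spot the double-tagged strain before using it

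By default, use separate single-tagged strains where the experiment allows. Normal plate growth does not establish normal flux, so measure flux in any tagged strain if your conclusions depend on it.

If you need both tags, check each genotype you plan to use. Take two independent, verified double-tagged isolates, with untagged cells and both single-tagged strains of that genotype as controls. Wash the cells, then spot 3 μL of tenfold dilutions from OD600 0.5 on minimal plates with and without the pathway's product, here 1 mM arginine.

If both double-tagged isolates match the controls, proceed. If either grows worse than those controls on the unsupplemented plate, hold off on that pair. Return to single-tagged strains or, if both tags are essential, first try moving or changing one. That repair is unproven, so use the new strain only after it passes the same check.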